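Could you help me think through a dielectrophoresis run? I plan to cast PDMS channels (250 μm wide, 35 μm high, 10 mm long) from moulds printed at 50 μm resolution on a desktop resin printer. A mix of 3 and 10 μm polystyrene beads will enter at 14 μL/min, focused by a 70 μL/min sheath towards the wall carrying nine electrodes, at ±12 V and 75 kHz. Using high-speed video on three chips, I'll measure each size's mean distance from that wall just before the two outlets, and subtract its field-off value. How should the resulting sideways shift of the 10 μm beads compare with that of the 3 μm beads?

Moulds printed at 50 μm resolution tend to leave wavy walls, which raises the question of whether the walls themselves could steer the beads. Your combined 84 μL/min gives a mean speed of roughly 0.16 m/s and a Reynolds number of about 10. That flow is laminar, so streamlines will bend around gentle ripples and largely recover. Any small, size-dependent displacement from wall contact or inertia also occurs with the field off, so your subtraction largely removes it. Waviness may broaden the streams or vary the shift between chips, but it is very unlikely to reverse the size ranking.

The 10 μm beads should shift considerably further, moving away from the electrodes by negative dielectrophoresis in an ordinary dilute buffer. Dielectrophoretic force scales with radius cubed and drag with radius, so at the same position and with similar polarizability, they drift about (10/3)², or 11, times faster. The ratio of final shifts will probably be smaller, because the large beads move into weaker field gradients, while the 3 μm beads stay near their field-off path.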